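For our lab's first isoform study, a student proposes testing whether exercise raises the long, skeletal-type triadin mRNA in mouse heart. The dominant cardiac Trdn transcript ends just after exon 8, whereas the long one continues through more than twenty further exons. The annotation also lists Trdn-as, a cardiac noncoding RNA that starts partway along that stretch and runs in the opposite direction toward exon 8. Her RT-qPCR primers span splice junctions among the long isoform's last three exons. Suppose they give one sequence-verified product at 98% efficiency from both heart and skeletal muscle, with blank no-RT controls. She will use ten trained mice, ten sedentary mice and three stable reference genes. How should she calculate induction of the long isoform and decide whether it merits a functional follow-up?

The recorded Cq counts RNA molecules containing the last three exons spliced together. Calling that long triadin assumes those molecules also contain the beginning of the gene, more than twenty exons away.

Genomic DNA and mispriming are answered by the blank no-RT controls and verified product. The dominant cardiac transcript ends too early to amplify. Trdn-as itself is also an implausible template, because it runs away from the terminal exons and would not share their sense splice junctions.

Its promoter matters, however. Trdn-as shows that an active cardiac promoter lies between exon 8 and the end of the gene, and mammalian promoters often fire in both directions. A divergent transcript from this one would run in the sense direction toward the last exons and could use their normal splice sites and polyadenylation signal. It would give an identical amplicon at identical efficiency without encoding long triadin. Such an RNA is a risk, not an established fact, but genuine long transcript is scarce in heart, so even a little could dominate the measurement. The skeletal muscle result cannot exclude it.

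Measuring Trdn-as would not settle the matter either. Exercise could activate that promoter and raise both RNAs, or antisense transcription could alter real isoform choice. The distinguishing evidence is whether the induced RNA connects to the upstream exons.

She should therefore add an assay across the long-specific splice from exon 8 into the downstream exons, upstream of the antisense start, and confirm continuity in trained heart by sequencing a long RT-PCR product reaching from the shared exons to the last. For each qPCR assay, she should subtract the mean reference Cq per mouse, compare the ten values in each group, and report fold change as two to the power of minus ΔΔCq, with a confidence interval.

Functional follow-up is justified with reasonable confidence if both assays rise comparably, their intervals exclude no change, and the continuous transcript is present. A rise confined to the terminal exons should not be reported as induction of the long isoform.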